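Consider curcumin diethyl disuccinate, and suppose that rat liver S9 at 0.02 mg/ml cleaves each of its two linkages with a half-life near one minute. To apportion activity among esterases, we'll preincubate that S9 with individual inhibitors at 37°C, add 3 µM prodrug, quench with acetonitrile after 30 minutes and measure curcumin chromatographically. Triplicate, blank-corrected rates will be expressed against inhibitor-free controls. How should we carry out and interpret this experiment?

Compare the reaction time with the incubation first. A one-minute half-life gives a rate constant of about 0.7 per minute, so even with two cleavages, the control is essentially finished within ten minutes. By 30 minutes it has long since exhausted the 3 µM prodrug. Treating the steps as sequential and equally inhibited, 50% inhibition still gives virtually 100% of the curcumin, 80% gives roughly 92%, and 90% gives roughly 60%. An inhibitor of the dominant esterase could therefore look inactive.

Curcumin also degrades in neutral buffer at 37°C, often appreciably over this period, and so little protein offers limited protection. Controls release it earlier and can lose more, so partial inhibition might even raise the final signal. Blank subtraction won't fix that.

As written, the assay would mostly report final yield and badly understate inhibition. Instead, dilute the S9 about tenfold, giving a half-life near ten minutes, and sample at roughly 0, 1, 2, 5, 10 and 20 minutes into cold, acidified acetonitrile. Confirm that the rate scales with protein, and include solvent-matched, enzyme-free and curcumin-only incubations. Measure parent, monoester and curcumin, because curcumin appears with a lag and its early yield isn't proportional to activity. Fit parent loss for the first cleavage and the monoester profile for the second, then calculate inhibition as one minus the ratio of inhibited to control rate constants, after subtracting spontaneous hydrolysis. Treat the resulting shares as approximate, since esterase inhibitors overlap and their effects needn't sum to 100%.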